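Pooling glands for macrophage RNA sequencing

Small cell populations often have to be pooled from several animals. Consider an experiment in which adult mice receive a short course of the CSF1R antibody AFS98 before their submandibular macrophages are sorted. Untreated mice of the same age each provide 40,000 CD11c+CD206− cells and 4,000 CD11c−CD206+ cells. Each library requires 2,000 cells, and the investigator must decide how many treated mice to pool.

Budget for heavy loss of both subsets, and fix the pool size only after counting each under your own regimen. A single depletion factor taken from total macrophages mostly describes the abundant CD11c+ cells, which are markedly depleted. CD206+ cells also require CSF1R during development, but their response to brief blockade varies between laboratories. They can be relatively spared by 0.75–1.4 mg in total intravenously, or markedly reduced by 3 mg intraperitoneally. The cause of this difference is untested.

For each subset, calculate mice per replicate as required cells × safety factor ÷ (untreated yield × retained fraction). Round up and take the larger answer. With a safety factor of 1.5 and an assumed retention of 0.05, the CD11c+ library needs two mice and the CD206+ library needs fifteen. If CD206+ retention were 0.8, that library would need only one, making CD11c+ cells limiting.

Settle the matter with absolute counts per gland from a few treated and isotype mice, and stain sections for IBA1 and CD163 to distinguish depletion from poor extraction.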